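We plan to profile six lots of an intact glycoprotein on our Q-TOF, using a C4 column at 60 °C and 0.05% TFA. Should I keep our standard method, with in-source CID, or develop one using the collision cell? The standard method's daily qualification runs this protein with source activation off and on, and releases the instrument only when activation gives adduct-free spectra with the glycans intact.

Keeping it means trusting a source voltage to shed loosely bound acid. That trust fails when the setting delivers too little energy to the ions, whatever the dial reads. On an Exactive Plus, even 100 V can leave about 30% TFA adducts, against about 3% with the gentlest All Ion Fragmentation, probably because the collision cell transfers energy better.

But in-source CID does work on some setups, and a paired off/on test is how you identify them. Your qualification is that very test, with your own protein and eluent. Keep the standard method and run the six lots.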